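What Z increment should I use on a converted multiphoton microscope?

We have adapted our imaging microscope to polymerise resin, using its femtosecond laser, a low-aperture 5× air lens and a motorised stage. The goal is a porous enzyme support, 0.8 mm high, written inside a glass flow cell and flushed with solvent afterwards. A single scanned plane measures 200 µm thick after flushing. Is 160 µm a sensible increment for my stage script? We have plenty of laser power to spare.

Your rig makes elongated voxels just as a low-magnification commercial printer does, so planes can overlap on paper yet collapse or wash out. The workable increment might be nearer 30 µm, although a fivefold reduction is only a starting guess for your optics. Write tall blocks in a spare cell at increments from 10 to 160 µm, sampling the low end closely. Flush as usual, view them sideways, and use the coarsest increment that repeatedly gives the intended height and shape. Spend your spare power on supporting faster scans, since heavier exposure is unlikely to bind planes set too far apart.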